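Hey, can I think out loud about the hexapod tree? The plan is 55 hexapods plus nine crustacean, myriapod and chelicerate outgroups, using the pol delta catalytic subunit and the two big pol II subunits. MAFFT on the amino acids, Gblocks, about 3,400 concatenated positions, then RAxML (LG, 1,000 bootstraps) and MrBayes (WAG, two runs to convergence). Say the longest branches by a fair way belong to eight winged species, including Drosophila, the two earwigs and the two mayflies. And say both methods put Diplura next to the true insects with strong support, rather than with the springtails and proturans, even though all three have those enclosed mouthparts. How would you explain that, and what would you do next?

I'd take it as good evidence that Diplura is the sister group of the true insects, so Entognatha isn't a clade. Enclosed mouthparts would then have either evolved more than once or been present in the ancestral hexapod and lost in insects. The tree alone won't choose between those histories. The grouping also makes anatomical sense, since diplurans and insects share cerci and a similar sperm axoneme.

The long branches made me think of long-branch attraction, but they're in the wrong place to explain this. Attraction would tend to pull those eight species towards each other or out towards the outgroups. If they remain nested among the winged insects, with slower bristletails and silverfish branching below them, they have little leverage on where Diplura attaches. I'd be cautious about the exact positions of the mayflies and earwigs, but that's a separate part of the tree.

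Next, I'd constrain Entognatha to be monophyletic and compare that tree with your best one using an AU test, which directly asks whether your data reject the traditional grouping. I'd also look at each gene's support for the node, expecting it to be weaker than in the concatenation. Then I'd map the mouthpart characters onto the tree, scoring the oral folds and associated structures separately. If diplurans enclose their mouthparts differently from springtails and proturans, that would favour independent origins.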